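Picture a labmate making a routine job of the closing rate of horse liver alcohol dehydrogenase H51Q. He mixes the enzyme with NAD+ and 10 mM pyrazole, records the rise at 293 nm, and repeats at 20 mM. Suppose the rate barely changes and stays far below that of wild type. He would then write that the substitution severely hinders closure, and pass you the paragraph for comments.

Ask him for a second concentration series, using trifluoroethanol, on both proteins. In this mutant, the limiting rate with pyrazole is about 30-fold lower than with trifluoroethanol because a step specific to forming the pyrazole complex is slow. His doubling test shows only that binding has stopped limiting the rate. Even complete pyrazole curves fit equally well with the slow step before or after binding.

He should vary NAD+ against 4–30 mM trifluoroethanol with 2 µM sites, exciting at 290–295 nm and collecting at 320–340 nm. He should also fill out the pyrazole series over 2–20 mM at several NAD+ levels, keeping everything at 25 °C and matched pH near 8. Next he should fit both step orders globally and drop any model in which a step before trapping needs very different constants for the two ligands.

Expect most of the apparent defect to disappear. The revised paragraph should attribute the slow absorbance rise to a pyrazole-specific step and give a model-dependent closure estimate from the global fit of the trifluoroethanol fluorescence.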